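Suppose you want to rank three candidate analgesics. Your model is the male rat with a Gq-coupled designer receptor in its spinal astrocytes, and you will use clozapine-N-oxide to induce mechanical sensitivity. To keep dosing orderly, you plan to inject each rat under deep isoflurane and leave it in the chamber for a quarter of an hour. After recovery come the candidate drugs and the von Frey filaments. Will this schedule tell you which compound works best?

It will not, because you will have no hypersensitivity to treat. Rats that lie untouched under deep isoflurane for this dose keep their normal mechanical thresholds, however alert they are at testing. Rats that receive it awake become hypersensitive. Notice that putting every group through the same chamber just loses the effect in every group. So give the clozapine-N-oxide awake, at 3 mg/kg intraperitoneally, include control-vector rats, and let them all move freely. Confirm the fall in threshold at about 1.5 hours, and then give your analgesics.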